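A formulation scientist might expect the last sample of a simulated digestion to show the lowest aqueous drug concentration. With some oil-based medicines, however, the concentration crashes within minutes and then partly recovers, possibly because early digestion products briefly overwhelm the fluid's solubilising capacity. Any process that undoes its own first effects can look uneventful at the finish.

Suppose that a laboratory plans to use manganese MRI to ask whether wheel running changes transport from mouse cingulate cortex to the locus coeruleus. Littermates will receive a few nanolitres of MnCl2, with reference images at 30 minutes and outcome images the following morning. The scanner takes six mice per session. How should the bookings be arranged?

The overnight gap deserves attention before the calendar does. Injecting manganese corresponds to adding the digestive enzyme, although the excursion at risk is now a peak. Next-morning images will understate early enhancement, and a difference between runners and controls could go unnoticed.

A long pathway is no reason to wait. This brainstem nucleus enhances by six hours and fades by 24, probably as the injection site drains, while the nearer pallidum and nigra are still gaining, possibly through relays. Stagger morning injections so that every mouse is scanned six hours after its own, balance the groups within sessions, and keep a 24-hour scan to measure the decline.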